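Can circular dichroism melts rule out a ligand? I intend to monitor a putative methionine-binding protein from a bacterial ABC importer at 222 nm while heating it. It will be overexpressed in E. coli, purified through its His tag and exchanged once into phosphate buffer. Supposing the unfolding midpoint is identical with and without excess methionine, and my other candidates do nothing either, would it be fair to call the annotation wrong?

Not from that preparation alone. Solute binding proteins that grip a common metabolite tightly can be thermally unresponsive after routine purification, although the same ligand adds some 10 °C once they have been dialysed exhaustively. This is thinly documented, mainly for one arginine binder in a fluorescent dye assay. Your melts also measure thermal stabilisation, so allow for the same risk and check it directly.

Dialyse the protein against four consecutive fresh volumes of your phosphate buffer, with strong agitation throughout. Record a new midpoint without ligand, then repeat methionine and all your other candidates. Expect to spend a few days and lose some protein. Nobody has established how often this rescues a screen.

Leftover host ligand could be the explanation, as could residual nickel or imidazole. Added ligand ought to stabilise even an occupied protein, but dialysis covers both possibilities and is worth doing regardless.

If a shift above about 2 °C appears, confirm it by isothermal titration calorimetry. If the protein remains unresponsive, leave its ligand unassigned and try a broader panel.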